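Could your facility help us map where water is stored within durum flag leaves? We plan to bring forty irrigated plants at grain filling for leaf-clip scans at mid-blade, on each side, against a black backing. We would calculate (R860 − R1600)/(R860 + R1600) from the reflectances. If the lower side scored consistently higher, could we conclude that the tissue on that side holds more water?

We can do the scans. Bear in mind that you would be comparing differently built surfaces through a number that depends on construction as well as content. Whichever has the more favourable build will seem to contain more. Chromosome counting from DNA contact data has a similar difficulty: the inactive X looks more abundant than its partner, possibly just because it folds differently.

Your two faces are like those two chromosomes. We expect the lower one to score higher, and you could end up describing a water reserve that isn't there.

In wheat flag leaves, that face reflects more near-infrared and less near 1600 nm, and both effects lift your index. Water absorbs only moderately at 1600 nm, so structure or composition probably explains the contrast. Indeed, the strong water bands near 1400 and 1900 nm point to the upper face. A higher score would therefore not establish wetter tissue. Let us plot lower minus upper reflectance and test each index for face bias. For whole-leaf water, we suggest equivalent water thickness fitted with the PROSPECT leaf model, which doesn't detectably differ between faces, checked on a subset against fresh minus dry mass per unit area.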